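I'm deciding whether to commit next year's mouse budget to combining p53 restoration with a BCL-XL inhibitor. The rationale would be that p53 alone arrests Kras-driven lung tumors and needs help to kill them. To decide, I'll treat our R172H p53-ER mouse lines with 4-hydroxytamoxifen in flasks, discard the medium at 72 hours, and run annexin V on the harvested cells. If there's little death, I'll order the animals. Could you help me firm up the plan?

Test the premise in Matrigel as well before spending that money. Lines from this model can show only slowed growth on plastic while undergoing apoptosis in the gel at 72 hours, and the corresponding tumors show both responses. A negative flask result could have you trying to supply an ability that p53 already has.

Set up each line on plastic and in three parts Matrigel to two parts DMEM/F12. Give 100 nM 4-hydroxytamoxifen or vehicle, and expose cells without p53-ER in both formats. If those die, deal with drug toxicity first. At 72 hours, use calcein AM and ethidium homodimer to compare dead fractions with the matching vehicle. Then confirm apoptosis. You can fix parallel gels for an hour in 2% paraformaldehyde followed by an hour in 1% glutaraldehyde, and stain overnight with cleaved caspase-3 antibody at 1:200.

Will the gel definitely reveal death? No. Findings are mixed across labs, and it's an open question whether gel enables apoptosis or just holds cells you would otherwise pour away. So check your lines at 24, 48 and 72 hours. Score caspase-positive cells against vehicle in gels, washed monolayers, and monolayers plus every floating cell, including those in spent medium.

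If washed monolayers match the gels' rise, flasks are fine. If they need the floaters to match, always keep the medium. If a gap survives pooling, carry both formats forward. If nothing rises, verify p21 induction and run known apoptotic cells through the stain.

Matrigel doesn't always predict tumors, so confirm your premise with TUNEL 24 hours after restoring p53 in mice. Score high-grade lesions separately, since they can respond while total burden stays unchanged.

If p53 alone kills, rewrite the aim around increasing that death and include a p53-only arm. Commit to the arrest-only rationale only if properly controlled cultures and tumors both support it.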